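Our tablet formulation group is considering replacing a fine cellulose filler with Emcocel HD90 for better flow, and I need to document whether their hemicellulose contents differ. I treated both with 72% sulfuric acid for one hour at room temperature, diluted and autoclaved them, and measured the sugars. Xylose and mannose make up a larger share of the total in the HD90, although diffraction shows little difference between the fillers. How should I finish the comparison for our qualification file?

Filing those shares could credit HD90 with extra hemicellulose when the real difference is missing glucose. Coarse, agglomerated cellulose can resist a one-hour swell, probably because acid penetrates it slowly, and crystallinity gives little warning. Scaling the sugars to 100% conceals the loss. Repeat the analysis as follows.

1. Ball-mill the HD90 to break its agglomerates, and dry both fillers.
2. Weigh about 5 mg per tube, recording the exact mass. Prepare triplicates of each filler for each of two swelling times.
3. Add 50 µL of 72% (w/w) sulfuric acid and mix until no dry powder remains.
4. Leave one set for four hours at room temperature and the other for one hour, mixing occasionally. This is the decisive comparison. Do not substitute a 30 °C bath, where four hours may be less gentle.
5. Carefully dilute with 1.45 mL of water. Autoclave for one hour at 121 °C together with sugar recovery standards.
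6. Centrifuge, record any pellet, and measure the sugars in the supernatant.
7. Calculate each polymer's percentage as 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery). Use 0.90 for glucose and mannose and 0.88 for xylose.
8. Add the percentages. The fine filler, your control, should come close to 100 after just an hour.

For milled HD90, expect the longer swell to release considerably more glucose while leaving xylose and mannose about level. A decline in xylose would mean that sugar is being destroyed. The total may still fall roughly 6–7% short, so test for lignin and extractives before blaming undissolved cellulose, and put the deficit in the file.

The basis for four hours is narrow, and the separate contributions of milling and time are unknown. Let your paired tubes establish whether it suits your lot.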